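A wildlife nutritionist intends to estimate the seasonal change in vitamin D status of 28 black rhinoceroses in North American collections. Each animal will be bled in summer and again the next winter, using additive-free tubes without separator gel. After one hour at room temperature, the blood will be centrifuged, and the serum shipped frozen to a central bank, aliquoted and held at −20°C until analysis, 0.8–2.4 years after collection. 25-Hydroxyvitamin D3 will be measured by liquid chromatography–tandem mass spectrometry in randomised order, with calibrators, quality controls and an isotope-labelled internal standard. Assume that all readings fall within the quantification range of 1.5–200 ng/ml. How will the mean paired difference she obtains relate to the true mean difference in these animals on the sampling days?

Let's imagine that her difference came out wrong although every quality control passed. We would look before the internal standard was added, particularly at storage, since summer samples wait about six months longer than their winter partners. Decay would then shrink a summer excess.

How much would we need? With illustrative values of 20 ng/ml in summer and 10 in winter, even a 2% annual loss would only reduce the difference from 10 to roughly 9.5. Serious distortion needs losses approaching 10% a year. Yet 25-hydroxyvitamin D3 is protein-bound and very stable in serum, tolerating years at −20°C, so that is unlikely. An hour of clotting and a thaw for aliquoting are similarly harmless.

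We might also suspect the 3-epimer, which has the same mass and can co-elute. It is usually a minor fraction that tracks the parent compound, so even if unresolved it should alter the difference only slightly.

We should therefore expect her mean paired difference to closely match the true mean difference in serum 25-hydroxyvitamin D3 on those sampling days, in both direction and size, within ordinary assay error and without any storage correction.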